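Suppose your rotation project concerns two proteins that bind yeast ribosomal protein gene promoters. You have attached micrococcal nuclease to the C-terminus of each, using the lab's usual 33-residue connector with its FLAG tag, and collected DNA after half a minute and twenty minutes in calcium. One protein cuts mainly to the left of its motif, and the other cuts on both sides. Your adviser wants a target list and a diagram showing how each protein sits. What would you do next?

A cut tells you where the nuclease could reach from its attachment point. So your second protein may face the same way at every site while a floppy tail swings the enzyme to both flanks.

Many of you will want to reduce the connector to eight residues. But if a tail supplies the reach, you change little, and if a folded domain holds the enzyme off the DNA, you may lose the signal. Keep all 33 residues, including FLAG. Look at the domains, and try the N-terminus if it sits closer to DNA. This reasoning rests on few examples, so keep your original fusion for comparison.

Now, which sample gives the target list? Use the half-minute one. Normalize for depth, subtract free nuclear nuclease, and check enrichment at known sites. For the diagram, line up motifs with p below 0.001 by strand and look for a favored flank. The twenty-minute sample may offer extra peaks with poor motifs, but those could be stray cuts near real sites, and they need independent evidence.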